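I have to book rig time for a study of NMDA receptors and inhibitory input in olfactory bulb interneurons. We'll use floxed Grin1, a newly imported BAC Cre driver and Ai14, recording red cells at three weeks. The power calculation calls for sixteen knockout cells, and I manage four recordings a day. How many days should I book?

Four days assumes that every marked cell is an altered cell. Where a manipulation takes in only some, the rest behave normally and weaken the contrast. Cultures given several plasmids show this: for unknown reasons, many cells expressing one don't express them all.

If my red cells are similarly mixed, sixteen recordings would be underpowered, and I could miss a real effect. I don't know that they are. But among hippocampal neurogliaform cells, Htr3A-Cre leaves only about a quarter without synaptic NMDA current and half with NMDA/AMPA ratios above 1, regardless of waiting until the third week. Nkx2.1-Cre gives almost complete loss with the same allele.

So I'll calibrate this driver first, measuring individual ratios in mutants and matched controls, and then divide sixteen by the null fraction. A quarter would mean 64 recordings and sixteen days. Unless loss proves uniform, I'll classify every cell and keep the escapers as within-slice controls.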